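When you compare reducing and non-reducing gels to decide whether a recombinant glycoprotein has been cleaved into disulphide-linked chains, a convincing band shift can mislead you. Soluble, C-terminally truncated human α2δ-1 secreted from HEK293-EBNA cells runs about 20 kDa lower after reduction, roughly as expected for loss of its δ chain, yet it is mostly uncleaved. Reading the shift in the usual way would label a largely single-chain preparation as processed.

The shift is not loss of δ, because the reduced main species keeps both its C-terminus and its mass. What does cause the faster migration is unknown.

Test directly for the part that should leave. Blot equally heated samples with and without DTT, probing for a C-terminal tag or for δ itself. An N-terminal tag stays with the large chain either way. Use a gel that retains products of 10–25 kDa. Signal that stays in the shifted main band indicates uncleaved protein, while signal that moves to a small band indicates cleavage. With C-terminally tagged soluble α2δ-1, expect the main band to keep the tag. A minor band can also appear near 25 kDa, probably δ released from a small cleaved fraction.

Confirm by measuring intact mass. Incubate the protein with and without 10 mM DTT in PBS overnight at 4 °C, desalt, and run linear-mode MALDI-TOF in sinapinic acid. Compare the two measurements with each other, rather than with the sequence mass. If N-terminally tagged soluble α2δ-1 were cleaved, reduction would remove about 11 kDa plus any glycans on δ. Instead, its mass is essentially unchanged. Incomplete reduction could hide cleavage, so if blot and mass disagree, first try repeating the reduction under denaturing conditions. Neither method gives an exact cleaved fraction.

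A similar soluble porcine construct is also uncleaved, but don't assume that either the lack of processing or the misleading shift carries over to other truncations, other hosts or full-length α2δ-1. Faster migration after reduction does reflect chain separation in disulphide-linked oligomers such as thrombospondins. Cleavage is also the right reading when reduction moves the C-terminal signal to a small band and removes the predicted mass.

If you only need to confirm expression, identity or rough purity, an ordinary gel and blot are enough. If processing matters, don't infer it from the direction or size of the shift. Call the protein cleaved only once the reduced main species has lost its C-terminus and the corresponding mass.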